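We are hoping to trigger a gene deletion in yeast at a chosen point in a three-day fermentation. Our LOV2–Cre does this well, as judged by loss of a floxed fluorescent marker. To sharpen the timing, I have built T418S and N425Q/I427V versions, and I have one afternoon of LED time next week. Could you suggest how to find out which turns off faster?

A cell that loses its marker never regains it, so your readout will include three days of whatever Cre does in darkness. Expect that contribution to grow in the mutants. Changing LOV2 recovery often compromises the cage, and lit samples alone would score this as efficient deletion.

Start now by growing both mutants and the parent unlit for the full three days at your fermentation temperature. On the LED day, illuminate matched cultures, including a long exposure to find the ceiling. Record dark conversion by itself, and calculate induction as (light − dark)/(ceiling − dark). Abandon any version that leaks or barely responds, and be ready to build others.

Also collect samples at 10- and 60-second periods with 10–50% illumination, analyzing only the tight variants. Quicker shutoff shows as a lag behind the parent that vanishes when gaps are short, while a weakened enzyme lags throughout. Even a domain that recovers ten times faster alone may give you just twofold here.

These expectations come from one fusion and have not held in every lab, so verify them with independent transformants.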